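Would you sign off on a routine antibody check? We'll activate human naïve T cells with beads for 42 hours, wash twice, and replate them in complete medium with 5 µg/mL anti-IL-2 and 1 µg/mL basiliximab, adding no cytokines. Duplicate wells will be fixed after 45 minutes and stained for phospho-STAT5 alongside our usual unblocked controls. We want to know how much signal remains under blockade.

You're measuring cells after cutting off something that sustains them, so I checked whether they could be lost before the readout. That happens in four-day division assays using this medium. Deprived cells die and the late means become unreliable, which is why those assays include about 30 U/mL IL-2 with the blockers to maintain survival without further division.

Such attrition needs time, however. Death from cytokine withdrawal develops over many hours to days, and you fix at 45 minutes. The population you stain will be essentially the one you plated.

Go ahead with the antibodies alone. Fix blocked and unblocked wells on the same schedule, stain them together, and compare their phospho-STAT5 as planned.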